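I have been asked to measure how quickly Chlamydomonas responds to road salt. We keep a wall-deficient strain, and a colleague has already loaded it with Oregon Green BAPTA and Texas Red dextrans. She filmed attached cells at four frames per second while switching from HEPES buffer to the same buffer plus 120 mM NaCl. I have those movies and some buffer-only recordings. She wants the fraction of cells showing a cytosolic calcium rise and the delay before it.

Does the strain suit the job? I would worry if she had switched these cells into nearly pure water. Wall-deficient Chlamydomonas can stay silent under hypo-osmotic shock while half or more of walled cells spike, so that experiment calls for a walled wild type.

But she added salt, and sensitivity to one stimulus does not predict sensitivity to the other. At 120 mM NaCl, wall-deficient cells can respond readily, usually with a single spike. There is no reason to change strains, and I can analyse the movies as they are.

For each cell body, I will divide green by red to get R, smooth it lightly and fit the baseline, R₀. With these dyes, I will count an event when R/R₀ exceeds 1.03 for at least two consecutive frames. The buffer-only recordings will show how often noise passes that rule. Then I will divide responders by cells recorded, measure each delay from the arrival of the salt, and report both as properties of this strain.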